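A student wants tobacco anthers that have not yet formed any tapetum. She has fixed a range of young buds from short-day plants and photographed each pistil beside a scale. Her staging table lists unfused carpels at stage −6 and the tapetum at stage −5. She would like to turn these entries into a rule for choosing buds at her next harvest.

Each bud is a snapshot of two developing organs. Suppose carpels arise at time zero, the inner tapetum appears at T, and fusion begins at F. Seeing unfused carpels establishes only that age is below F, which guarantees no tapetum only if F ≤ T. Under short days, however, F − T is roughly two days, so unfused buds fall on both sides of T.

She must therefore locate T directly, especially as that estimate rests on one cultivar. She should section each bud, score carpels and both tapetal layers separately, plot the scores against pistil length, and collect below the length where inner tapetum first appears.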